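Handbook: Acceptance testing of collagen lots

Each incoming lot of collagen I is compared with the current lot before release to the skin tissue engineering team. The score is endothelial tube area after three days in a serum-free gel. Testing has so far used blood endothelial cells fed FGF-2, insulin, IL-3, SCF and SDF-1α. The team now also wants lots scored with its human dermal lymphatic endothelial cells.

Switching to lymphatic cells means even good collagen could fail. The five factors leave them largely as cords that seem to disintegrate, so correct the feed before judging a lot.

1. Make the medium beforehand to avoid delay. Combine Medium 199, insulin-containing Reduced Serum Supplement II, FGF-2 (50 ng/mL), and IL-3, SCF and SDF-1α (40 ng/mL each).
2. Include forskolin (10 µM), IBMX (100 µM), SB239063 (10 µM) and tubacin (10 µM). These matter most, because they allow branched, open tubes within 48–72 hours without phorbol ester or VEGF-C.
3. Cast both lots at 2.5 mg/mL with 2 million cells/mL from one passage 3–9 harvest, so only the collagen differs.
4. Feed after 30 minutes of polymerization and again at 48 hours, keeping the drugs present throughout.
5. Fix at 72 hours, as later stability is unknown. Stain for CD31, establish hollowness in confocal cross-sections, and score fixed positions so that lots are compared fairly.
6. Also culture current-lot gels without drugs. Evidence is limited to one laboratory and is mostly pictorial, so verify the benefit before setting pass limits.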